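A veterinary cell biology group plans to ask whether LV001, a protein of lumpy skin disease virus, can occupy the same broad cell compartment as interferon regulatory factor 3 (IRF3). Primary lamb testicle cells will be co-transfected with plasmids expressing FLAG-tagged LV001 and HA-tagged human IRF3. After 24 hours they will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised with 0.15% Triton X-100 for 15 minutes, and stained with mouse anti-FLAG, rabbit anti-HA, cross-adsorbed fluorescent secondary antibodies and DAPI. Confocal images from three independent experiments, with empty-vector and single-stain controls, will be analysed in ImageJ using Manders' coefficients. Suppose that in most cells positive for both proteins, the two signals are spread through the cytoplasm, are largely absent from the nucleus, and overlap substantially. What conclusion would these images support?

I first wonder whether tags and overexpression could have put these proteins somewhere they would not normally be. To overturn the answer, they would have to move one protein into the cytoplasm from an otherwise exclusive location elsewhere. FLAG and HA are small, resting IRF3 is normally cytoplasmic, and poxviruses replicate and make their proteins in the cytoplasm. The pattern is therefore what I would expect, and wholesale mislocalisation seems unlikely, especially for a question about whether LV001 can occupy that compartment.

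I also consider whether the overlap could be trivial. Two diffuse cytoplasmic signals will give high Manders' coefficients whether or not the proteins ever touch, because confocal resolution is far coarser than molecular contact. That would matter for a binding claim, but the group is only asking about a shared compartment, and the controls and cross-adsorbed secondaries address spurious signal.

I would conclude that tagged LV001 and tagged human IRF3 both localise predominantly to the cytoplasm when co-expressed in primary lamb testicle cells, so they can occupy the same broad compartment. That makes an interaction spatially possible, but it does not demonstrate binding, inhibition of IRF3 nuclear entry, or their distribution during infection.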